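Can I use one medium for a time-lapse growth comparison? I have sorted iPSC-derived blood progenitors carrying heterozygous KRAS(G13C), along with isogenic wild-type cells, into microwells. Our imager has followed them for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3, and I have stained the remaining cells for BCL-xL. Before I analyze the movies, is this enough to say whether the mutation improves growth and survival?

Best answer: Each well's count reflects division and death under your particular cytokines. These mutants cycle and survive better than wild type in SCF plus FLT3L, but yield fewer cells when IL-3 is present. Image equally seeded wells in SCF plus FLT3L with and without IL-3, beside your cocktail. Divide mutant by wild-type live counts in each, and score divisions and deaths separately. BCL-xL can be high in a losing population because you stain only survivors. Results differ between labs, so check that IL-3 takes your ratio below one.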